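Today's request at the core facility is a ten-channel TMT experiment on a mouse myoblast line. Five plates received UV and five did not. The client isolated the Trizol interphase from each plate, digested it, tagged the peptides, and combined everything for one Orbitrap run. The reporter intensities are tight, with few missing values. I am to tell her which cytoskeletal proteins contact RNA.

Most people would start with a moderated t-test between channels, trusting the multiplex to make them comparable. But I have to ask when these samples first shared a tube, and that was after extraction. By then, crosslinked material had already drawn additional uncrosslinked protein into the UV interphases. The tags faithfully record that bias, so I can report only UV-enriched candidates.

The label has to go in earlier. I will propose SILAC, with equal amounts of irradiated (CL) and unirradiated (nCL) cells combined before phase separation. Free protein then contributes equally to both labels, and (CL − nCL)/(CL + nCL) gives the RNA-linked fraction of what we recover. A threefold ratio means just half is linked. I will favor abundant proteins above that mark.

She should also hold back intact protein, treat one of two equal portions with RNase, and blot both, with nucleolin and β-tubulin as positive and negative controls. A binding claim needs a gain at the expected molecular weight. Anything unchanged remains unresolved and needs an independent assay in cells.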